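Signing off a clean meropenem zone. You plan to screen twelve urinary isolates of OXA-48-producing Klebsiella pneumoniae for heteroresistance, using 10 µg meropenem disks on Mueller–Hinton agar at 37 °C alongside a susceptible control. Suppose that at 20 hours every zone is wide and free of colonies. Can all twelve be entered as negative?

Return the same plates, control included, to the incubator until 40 hours in total. In these organisms, colonies can be invisible inside the zone at 20 hours and appear by 40, so enter "undetermined" for now. Diameters still come from the standard reading.

If the control grows inside its zone, repeat the run. Even with a clean control, late colonies may be either a resistant subpopulation or ordinary survivors regrowing after the isolate's enzyme depletes the drug. Enter those isolates as presumptively positive, and enter zones still clear at 40 hours as screen-negative.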